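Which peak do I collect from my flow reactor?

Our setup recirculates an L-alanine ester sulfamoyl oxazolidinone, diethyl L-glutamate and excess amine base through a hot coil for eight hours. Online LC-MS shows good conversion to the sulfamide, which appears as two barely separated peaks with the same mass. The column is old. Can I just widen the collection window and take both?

Don't pool them yet. A hot coil containing base can scramble α-stereocentres just as a flask can, so you may be collecting diastereomers. Co-inject product made from D-glutamate ester and see whether one peak grows. If so, separate the heating from the base. Turn the alanine ester hydrochloride into its sulfamoyl chloride with sulfuryl chloride alone in acetonitrile. After workup, combine it with the glutamate salt over ice, introduce triethylamine last, and stop after half an hour at ambient temperature. The mechanism is only suspected, so rerun the HPLC on that product.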